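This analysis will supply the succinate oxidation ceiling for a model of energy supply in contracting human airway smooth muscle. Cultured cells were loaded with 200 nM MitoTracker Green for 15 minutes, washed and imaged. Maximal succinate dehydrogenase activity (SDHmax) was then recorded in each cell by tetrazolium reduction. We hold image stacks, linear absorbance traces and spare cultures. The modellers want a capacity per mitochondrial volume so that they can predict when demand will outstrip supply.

The existing rates will not set the ceiling, because they are probably too low. This dye loading can depress SDHmax despite extensive washing and an artificial electron carrier, so the model could predict a shortfall too early. Linearity does not exclude inhibition, and no general correction factor is established.

We will first assay unlabelled and stained sister cultures together to obtain native capacity and the size of the bias. The evidence for inhibition is narrow, which makes this local check necessary.

For paired values, we will incubate fresh cells with CellLight Mitochondria-GFP for 24 hours at 37 °C, wash them and withdraw serum for 48 hours. This matrix-targeted label is not known to alter SDHmax, and we will confirm agreement with unlabelled controls using 20–30 cells per group. Each cell's rate will be divided by its volume density, which is mitochondrial volume over cell volume.

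GFP tends to give higher densities than MitoTracker, so the old stacks will not be pooled with the new ones. The model will treat the result as enzyme capacity under assay conditions, which does not measure ongoing respiration.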